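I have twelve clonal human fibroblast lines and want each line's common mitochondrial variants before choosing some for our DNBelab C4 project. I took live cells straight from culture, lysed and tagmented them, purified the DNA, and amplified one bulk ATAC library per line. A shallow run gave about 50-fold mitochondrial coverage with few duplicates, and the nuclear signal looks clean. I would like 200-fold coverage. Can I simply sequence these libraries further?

Yes, order more reads. Deeper sequencing is the wrong first response when formaldehyde-fixed cells give little mitochondrial DNA in C4 droplets. Crosslinks are suspected of stalling amplification in that setting, and switching to cold methanol comes first. Your cells were never fixed, and you amplified purified DNA, so there are no such crosslinks to avoid. The low duplication also indicates that plenty of molecules remain unread.

Going from 50-fold to 200-fold takes at least four times your present total reads. Aim for about five times to allow for rising duplication, and rebalance the pool toward the lines with the least coverage.

Merge the runs for each library, map them to a genome with its nuclear mitochondrial insertions masked, and remove duplicates after merging. Check coverage along the whole mitochondrial genome, then call variants supported by good bases on both strands. This depth suits the common variants you want, although it will not support calls at a fraction of a percent.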